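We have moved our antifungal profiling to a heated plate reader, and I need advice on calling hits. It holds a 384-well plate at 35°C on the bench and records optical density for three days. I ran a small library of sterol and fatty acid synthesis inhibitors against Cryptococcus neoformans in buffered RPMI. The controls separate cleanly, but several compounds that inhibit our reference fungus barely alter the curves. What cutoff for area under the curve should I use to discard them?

Hold off on discarding them, because no cutoff can recover activity that the growth conditions conceal. Unless it has a gas supply, your reader exposes cells to room air. Cryptococcus can tolerate a membrane-directed compound there and still be inhibited at the 5% CO2 typical of tissue.

Make matching twofold dose series without serum or Tween 80, inoculate them from a single suspension, and use gas-permeable film. Grow one set in air and the other in 5% CO2, each for 72 hours at 35°C. If you lack gas control, use two incubators and take endpoint readings. Include fluconazole, and verify pH and untreated growth in each set.

Normalize to controls from the same atmosphere, and find the lowest concentration that prevents growth, confirming it by eye. Divide the air value by the CO2 value. A ratio that repeatedly reaches four is credible.

Advance compounds whose potency under CO2 nears that against your reference fungus, and shelve those inactive in both sets. Evidence beyond triazoles is sparse, so check each compound individually.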